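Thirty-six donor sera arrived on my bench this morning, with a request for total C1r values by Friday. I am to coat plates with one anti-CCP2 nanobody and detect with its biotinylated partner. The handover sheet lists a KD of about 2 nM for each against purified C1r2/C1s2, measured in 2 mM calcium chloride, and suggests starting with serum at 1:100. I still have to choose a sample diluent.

Almost all C1r in serum is locked into C1, whose assembly depends on calcium. That probably hides my epitopes, and a KD measured without C1q cannot tell me otherwise. Even 1:100 may leave it undetectable, whatever equilibrium arithmetic predicts. I will therefore omit calcium and break up C1 by diluting the sera in PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, with standards to match. Since the evidence is slim, I will first try serum and purified C1r with and without EDTA, looking for a rise in serum only.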